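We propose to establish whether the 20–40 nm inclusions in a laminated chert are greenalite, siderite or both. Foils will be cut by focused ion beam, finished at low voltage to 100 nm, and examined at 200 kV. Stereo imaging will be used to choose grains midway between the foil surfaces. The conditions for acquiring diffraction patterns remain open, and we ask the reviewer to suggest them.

Milling damage would be the customary objection, but grains at mid-depth lie well below the surface layer left by a low-voltage finish. More consequential is that every target has a different crystal above and below it. Narrowing a beam excludes neighbours to the side, but never those along its path, and stacked lattices generate reflections that neither gives alone. Your 60–80 nm of quartz would thus yield misleading spacings even with a nanobeam, inviting wrong identifications.

I suggest an irradiation step before acquisition. At 200–300 kV, these two minerals stay crystalline longer than the quartz around them. This is practical experience, with no known mechanism or measured threshold, so begin with a sacrificial grain.

Calibrate on untouched quartz at 4.26 and 3.34 Å, and save an initial target pattern. Expose the whole selected area at ordinary intensity, condensing only gradually, until sharp inclusion spots stand against a diffuse halo near 4 Å. Check that they haven't shifted and that none is new, then index several grains. State in the proposal that greenalite requires two observations on edge-on plates: 7.2 Å basal planes and a superlattice near 23 Å.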